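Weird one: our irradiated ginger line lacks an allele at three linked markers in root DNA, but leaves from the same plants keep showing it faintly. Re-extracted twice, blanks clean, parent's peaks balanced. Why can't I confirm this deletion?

Your deletion is probably real, and the plants are most likely periclinal chimeras. Irradiation mutates individual cells, so one layer of the shoot tip can carry a deletion while another stays normal, and that arrangement can persist through rhizome division. Ginger roots arise from inner tissue, whereas leaves also include the outer layer. An intact epidermis over mutant inner tissue would give exactly your clean loss in roots and faint allele in leaves.

The quickest test is to run the same markers on epidermal peels or gentle surface scrapings, whole leaf and root from one plant, with the parent alongside. The missing allele should be strongest in the peel, though adhering mesophyll may keep it below parental balance. Mixing parent DNA into the root DNA at 5, 10, 25 and 50% gives you a scale for estimating the fraction of normal cells.

The next possibility is a sectorial or patchy chimera. Test several shoots and both halves of a few leaves: a fairly steady ratio suggests layers, while large swings suggest sectors, which you can often sort out by propagating from single buds and retesting. Contamination is unlikely given your controls. If the markers are SSRs, stutter should affect roots too, so it doesn't fit either.

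To confirm a physical deletion, run qPCR or ddPCR on root DNA, with two targets inside the region and a reference elsewhere. In a diploid, expect one copy against the parent's two. Two copies would indicate copy-neutral loss of heterozygosity, which your markers can't distinguish from deletion.

For routine scoring, use young, well-washed roots. If you need a uniform mutant, regenerate adventitious shoots or somatic embryos from inner tissue and keep those whose leaves also lack the allele, since ordinary bud culture tends to preserve the layers. Keep the original stock until you've checked that the regenerants retain your trait.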